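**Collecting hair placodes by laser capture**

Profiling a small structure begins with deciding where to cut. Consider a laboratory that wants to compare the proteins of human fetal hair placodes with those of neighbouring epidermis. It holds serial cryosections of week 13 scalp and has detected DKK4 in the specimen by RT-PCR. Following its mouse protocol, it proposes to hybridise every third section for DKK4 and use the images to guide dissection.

Guide the cuts with EDAR, FGF20 or SHH. In uncultured human fetal skin, DKK4 is essentially invisible in situ despite active WNT signalling, so useful sections would be discarded. PCR can amplify traces that staining misses.

Because evidence remains limited, verify any DKK4 blank against human explants given 250 ng/mL WNT3A and 500 ng/mL RSPO2 for about 20 hours. These should stain clearly, and vehicle controls weakly. If stimulated tissue stays blank, check the probe and stimulation. Dissect only uncultured tissue, because culture alters expression.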